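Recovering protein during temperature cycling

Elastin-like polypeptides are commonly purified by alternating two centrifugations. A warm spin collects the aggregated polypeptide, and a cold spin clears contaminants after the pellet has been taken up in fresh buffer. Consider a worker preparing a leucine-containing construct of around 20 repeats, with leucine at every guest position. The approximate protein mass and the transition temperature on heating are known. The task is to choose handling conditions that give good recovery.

Keep such a construct above its transition temperature as briefly as possible, and bath sonicate it on ice before every cold spin. Cooling and mixing alone may fail because short, hydrophobic chains can remain assembled at temperatures well below those that brought them together. They then sediment with the contaminants, even under conditions that dissolve longer relatives.

Chill the warm pellet at once and, where practical, add more than 2.5 mL of ice-cold buffer per milligram to stay below 0.4 mg/mL. Dilution by itself may not reverse existing precipitation. Sonicate for 30 minutes initially, replacing ice as it melts. For histidine-tagged material, lysis in 8 M urea followed by metal-affinity purification can reduce cycling to a single round.

These values are starting points, and reports from different laboratories are mixed. Verify dissolution by dynamic light scattering on an unspun aliquot in a prechilled cuvette at 5 °C. Free chains measure under about 10 nm, and aggregates measure hundreds of nanometers or more. Because contaminants also scatter, assess crude preparations by a small spin and a gel of both fractions. If product remains insoluble, add cold buffer and repeat the sonication.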